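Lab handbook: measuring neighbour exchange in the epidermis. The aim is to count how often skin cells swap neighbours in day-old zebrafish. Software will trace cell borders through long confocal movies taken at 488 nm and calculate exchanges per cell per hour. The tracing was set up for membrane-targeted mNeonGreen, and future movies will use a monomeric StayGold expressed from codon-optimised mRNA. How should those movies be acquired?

1. Choose mStayGold, because it gives roughly mNeonGreen's signal with much less fading. StayGold-E138D and mBaoJin also fade slowly but start dimmer, and missed borders can corrupt exchange counts.
2. Co-inject membrane-targeted mScarlet3 to control for injection volume. Compare background-subtracted green-to-red ratios with mNeonGreen embryos at identical settings, because power should follow measured brightness.
3. If you must use E138D, double the power, since it is about half as bright. Watch embryo health, as the extra light may not be harmless.
4. With mStayGold and matching ratios, record at your existing power, because lowering it loses border signal.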